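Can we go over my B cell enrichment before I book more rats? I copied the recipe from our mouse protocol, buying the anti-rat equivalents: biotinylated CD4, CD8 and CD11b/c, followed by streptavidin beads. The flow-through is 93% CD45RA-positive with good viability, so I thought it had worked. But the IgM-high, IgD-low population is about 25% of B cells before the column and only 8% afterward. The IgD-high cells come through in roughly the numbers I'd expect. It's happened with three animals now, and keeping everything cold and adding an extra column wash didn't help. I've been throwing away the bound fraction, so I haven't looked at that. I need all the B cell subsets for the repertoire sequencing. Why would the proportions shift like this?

The CD4 antibody is very likely removing your marginal zone B cells, which are IgM-high and IgD-low. Unlike their mouse counterparts, most of these cells carry CD4 in rats, many about as brightly as T cells. The IgD-high follicular cells are spared, so overall purity still looks good. CD11b/c is the next suspect, with nonspecific retention less likely.

You can confirm this in your strain with one spleen:

- Stain the starting cells for CD45RA, IgM, IgD, CD3, CD4 and CD11b/c, with fluorescence-minus-one controls, gating the two subsets separately. Even dim expression can hold cells on a column.
- Run small aliquots with the full cocktail, without CD4, without CD11b/c, and with beads alone.
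- Count the IgM-high, IgD-low cells in both fractions. They should turn up in the bound fraction and return to the flow-through when you omit the responsible antibody.

Replace CD4 and CD8 with biotinylated anti-CD3, adding CD161 if NK cells matter, and keep CD4 out of any dump channel. If CD11b/c also contributes, drop that antibody, since myeloid cells contribute little to immunoglobulin libraries. If beads alone cause the loss, sort live CD3-negative, CD45RA-positive cells instead, or make RNA from whole splenocytes for bulk repertoire sequencing.

Hold off booking the cohort until recovery (output count divided by input count) is similar for both subsets. The three existing preparations are short of marginal zone cells and probably biased toward the CD4-low ones, so don't pool them with later ones.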